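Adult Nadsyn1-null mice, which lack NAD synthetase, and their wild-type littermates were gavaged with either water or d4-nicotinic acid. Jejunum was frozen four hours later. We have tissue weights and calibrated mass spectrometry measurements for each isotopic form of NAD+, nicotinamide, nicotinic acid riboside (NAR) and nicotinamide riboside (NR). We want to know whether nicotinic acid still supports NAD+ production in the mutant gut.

Reading an absence of deuterated NAD+ as an absence of synthesis could discard the entire response. Following the atoms shows why.

The usual pathway keeps the ring, giving mostly M+3 after redox cycling removes one deuterium. However, BST1 can catalyze another reaction:

d4-NAR + unlabeled nicotinamide → unlabeled NR + d4-nicotinic acid.

This NR becomes M+0 NAD+ without the synthetase.

Let B be baseline NAD+, R the net gain with the ring retained, and U the net unlabeled gain, all in pmol/mg after natural-abundance correction. Water controls contain B. Dosed tissue contains B + U at M+0 and R across M+1 through M+4. Subtracting control means within each genotype gives:

Δlabeled = R, ΔM+0 = U, and Δtotal = R + U.

Counting label therefore omits U. Judge the response by Δtotal and its confidence interval, using R in wild types to verify the tracer.

If Δtotal is positive and approximately U, increased labeled NAR and unlabeled NR support exchange. Without those changes, the route stays unresolved, since slower consumption also contributes to U.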